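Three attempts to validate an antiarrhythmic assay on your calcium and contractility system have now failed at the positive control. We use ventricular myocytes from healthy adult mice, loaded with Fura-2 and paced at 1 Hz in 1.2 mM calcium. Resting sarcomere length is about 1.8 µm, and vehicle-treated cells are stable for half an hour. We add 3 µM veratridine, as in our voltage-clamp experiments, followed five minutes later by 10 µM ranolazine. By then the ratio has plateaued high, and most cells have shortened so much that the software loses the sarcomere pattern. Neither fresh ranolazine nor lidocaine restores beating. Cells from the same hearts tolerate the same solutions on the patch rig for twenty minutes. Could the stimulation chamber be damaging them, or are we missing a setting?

The likeliest problem is too much veratridine for intact, paced cells, probably by a hundredfold or more. Stable vehicle controls argue against chamber damage, and the high ratio with lost sarcomeres indicates calcium overload and hypercontracture, which sodium channel blockers cannot undo. On the patch rig, voltage is controlled and the pipette dialyzes sodium and often buffers calcium. Your paced cells lack that protection, so even a few modified channels add sodium with every beat and drive calcium loading through sodium/calcium exchange.

Keep your current settings and start near 20 nM, which can trigger extra transients within minutes. Using separate cells, go lower if they progressively shorten, or up in small steps if they stay regular, since the threshold may shift with bath calcium and temperature. Choose the lowest concentration that gives transients between stimuli or aftercontractions for ten minutes while cells still follow pacing and relax close to their starting sarcomere length. Count these events in continuous traces, because averaging can hide them.

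Then pretreat with 10 µM ranolazine or vehicle for ten minutes, and keep it present during the challenge. Protection here is the quickest evidence that the assay works. If you need reversal, add ranolazine once you have counted the extra beats over about a minute, and compare with a time-matched vehicle addition. Score hypercontracture and loss of capture separately so silent cells never count as rescued.

If the window remains too narrow, pace at 0.5 Hz in 1 mM calcium, or titrate ATX-II from about 1 to 10 nM instead. Use a fresh coverslip for every run and rinse the chamber and tubing thoroughly, since carryover will distort the low doses.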